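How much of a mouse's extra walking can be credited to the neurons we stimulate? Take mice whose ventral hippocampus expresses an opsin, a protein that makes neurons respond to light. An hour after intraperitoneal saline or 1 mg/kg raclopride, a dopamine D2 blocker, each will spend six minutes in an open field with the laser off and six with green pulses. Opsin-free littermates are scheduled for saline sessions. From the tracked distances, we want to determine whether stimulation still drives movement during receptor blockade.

Start with what one session yields:

change = light-on distance per minute − baseline distance per minute.

Keep this in absolute units. Raclopride lowers the baseline, so dividing by it would magnify the same extra walking in a drugged mouse.

Now split the mean change into S, which requires the opsin, and N, which does not. Assuming that they add, and allowing each to depend on treatment, we have four equations:

- Opsin mice on saline give A = S(saline) + N(saline).
- Opsin-free mice on saline give B = N(saline).
- Opsin mice on raclopride give C = S(drug) + N(drug).
- Opsin-free mice on raclopride give D = N(drug).

The proposed schedule omits D, and substituting B gives:

C − B = S(drug) + N(drug) − N(saline).

The last two terms do not cancel. Opsin-free mice on this raclopride regimen walk more during pulsed green light to the ventral hippocampus, whereas undrugged ones show no such rise. C − B can therefore be positive when S(drug) is zero. The flashes might rouse sluggish animals, or activity might climb with time, but the algebra requires D either way.

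It follows that both groups must receive both injections. Counterbalance the order, leave three days between sessions, and match light power, timing and previous exposure so that N is comparable across groups. Examine B and D separately, since averaging them dilutes the rise.

Then calculate each of these with a confidence interval, keeping each mouse's sessions paired for the third:

- The effect under saline is A − B.
- The effect under raclopride is C − D.
- The weakening is (A − B) − (C − D).

Weakening can reflect general motor suppression as well as blockade of the stimulated pathway. Survival rests on C − D alone. Call it unresolved if that interval is wide and spans zero, and claim it only if the interval lies above zero.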